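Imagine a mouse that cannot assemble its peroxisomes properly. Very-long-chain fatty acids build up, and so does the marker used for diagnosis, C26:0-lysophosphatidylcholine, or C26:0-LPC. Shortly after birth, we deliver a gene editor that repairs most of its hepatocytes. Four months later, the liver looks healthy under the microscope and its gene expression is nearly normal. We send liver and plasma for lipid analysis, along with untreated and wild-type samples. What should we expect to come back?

You may want to say that everything falls, at least in the liver. For C26:0-LPC, though, your best prediction is no reduction in either liver or plasma, even as total liver C26:0 approaches normal.

How can both be true? The total assay cuts fatty acids off their parent lipids and adds them up, so a tiny unchanged pool disappears in the sum. The LPC assay looks at just such a pool. Its size depends on phospholipid synthesis, remodeling and removal, and possibly on deliveries from tissues we never repaired. We do not know which keeps it high.

So ask of every marker what is being measured, where it comes from and what clears it. Phytanic acid comes from food, and a repaired liver clears it. C27 bile acid intermediates are made and processed in the liver. Judge treatment by those and by total liver C26:0, scoring each as untreated minus treated, divided by untreated minus wild type.

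This picture comes from a few months in one mouse model. To learn whether LPC eventually falls, you must sample later.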